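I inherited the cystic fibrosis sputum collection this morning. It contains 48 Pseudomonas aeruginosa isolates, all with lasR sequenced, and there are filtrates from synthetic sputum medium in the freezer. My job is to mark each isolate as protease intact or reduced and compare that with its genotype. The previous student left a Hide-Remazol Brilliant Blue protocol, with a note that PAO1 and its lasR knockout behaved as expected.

That note only tells me about PAO1. In clinical backgrounds, hide digestion can persist while casein and elastin digestion drop by roughly two thirds or more, so I could mark deficient isolates intact. I will therefore measure milk agar clearing and Elastin-Congo Red release from density-matched filtrates. With the genotypes hidden, I will place each threshold between proficient and deficient controls, including clinical pairs if available. Both low means reduced, both retained means intact, and splits get repeated. Nobody has established how often hide misleads, but I won't let it overturn two low readings.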